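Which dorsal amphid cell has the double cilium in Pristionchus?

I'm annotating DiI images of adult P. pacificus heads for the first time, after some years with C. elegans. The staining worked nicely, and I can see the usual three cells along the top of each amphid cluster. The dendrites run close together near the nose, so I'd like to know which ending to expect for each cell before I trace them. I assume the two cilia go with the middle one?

That assumption would attach the double ending to the wrong soma, and the labels behind it would be wrong for all three cells. The pair belongs to the front cell. Your row is most likely ADF, ASK, ADL, because the putative ADF absorbs DiI in this species and ASI doesn't. It just happens to look like the ASK, ADL, ASI row you know.

You can work it out in your own animals this way.

1. Let the axons tell you which cell is ADL. Look for the one that takes no part in the amphid commissure, goes laterally into the nerve ring and sends one branch dorsally and another ventrally. It should come from the rear cell. Trust this above cilium count, since ADL has just one cilium here.
2. Try DiO, which is not interchangeable with DiI in this worm. Only ADL and the lower-lying ASJ should light up. Moving noseward from ADL in the DiI row, you reach ASK and then ADF.
3. Cross-check against Pristionchus reporter lines. Expect Ppa-odr-7 in the front cell plus AWC, and Ppa-odr-3 in the middle cell plus the putative AWA.
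4. Now trace the tips. The middle and rear cells get one cilium each. For the front cell, include a big, lumpy compartment some 14 µm back from the nose and two cilia projecting into the channel. Check the distance on a few clear stacks, and allow for the pair blurring together.

Don't resolve ambiguous dendrites by where they enter the sheath or sit in the channel, as even left and right can disagree. Also, AWA has two cilia as well, though it takes up no dye.

I'd write "putative ADF", because the electron microscopy evidence is thin and that name comes mostly from the ending's shape. It doesn't prove function. If you move to dauers, other larvae or another species, redo the identification using axon paths, soma positions and separate markers.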